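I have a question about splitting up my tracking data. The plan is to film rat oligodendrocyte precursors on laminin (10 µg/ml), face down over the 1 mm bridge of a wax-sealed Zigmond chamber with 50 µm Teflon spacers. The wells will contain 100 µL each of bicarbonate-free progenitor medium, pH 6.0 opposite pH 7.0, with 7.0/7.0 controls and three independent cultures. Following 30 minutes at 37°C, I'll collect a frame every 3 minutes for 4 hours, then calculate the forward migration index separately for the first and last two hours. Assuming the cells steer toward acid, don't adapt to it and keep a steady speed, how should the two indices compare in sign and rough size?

With steady speed and no adaptation, I would expect the index to change mainly if the cue changes, so I need to know how quickly the gradient forms and how long it lasts.

Free protons diffuse very quickly, which initially makes me wonder whether the gradient will vanish. But they are present at only 0.1 to 1 µM, so nearly all the acid is carried by buffers such as phosphate, even without bicarbonate. Those diffuse at roughly 5 to 10 × 10⁻⁶ cm²/s. Across 1 mm, the settling time, L²/(π²D), is about two to three minutes. The 30-minute wait is therefore ample, and the first window should not be weakened by a gradient still forming.

Running down the wells is much slower, because everything must pass through the thin gap. Assuming a bridge about 20 mm long, the 50 µm spacers give a cross-section of 0.01 cm². The difference between wells decays with a time constant of VL/(2DA), which for 100 µL wells is roughly 14 to 28 hours. About 70 to 85% of the difference in buffer composition should remain at the end, and its average should fall by only about 7 to 13% between the two windows. To erase the late response, exchange would have to be around ten times faster. Bulk flow could do that, but a level, wax-sealed chamber leaves little to drive it.

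I also wonder about cells wandering off the bridge, but at a rough speed of tens of micrometres per hour, those starting away from the edges should stay within the gradient.

I therefore expect both indices to have the same sign, positive if the axis points toward pH 6.0, and about the same size, with the second perhaps slightly smaller. Each should use the displacement and path length within its own two-hour window. The 7.0/7.0 controls should be near zero in both.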